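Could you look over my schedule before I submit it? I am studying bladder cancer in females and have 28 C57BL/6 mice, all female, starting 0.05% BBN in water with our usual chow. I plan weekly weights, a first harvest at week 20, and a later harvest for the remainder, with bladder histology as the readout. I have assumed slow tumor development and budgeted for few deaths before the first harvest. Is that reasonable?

Yes, go ahead. Heavy early losses are a concern when BALB/c females get this regimen, because they develop invasive cancer of the renal pelvis or ureter that bladder slides miss. Yours are C57BL/6, in which females should develop bladder tumors late and seldom die early.

Keep both harvests and your modest allowance for losses. Hold the chow constant, weigh weekly, and apply your normal humane endpoints. Fix and stage each bladder, then report carcinomas over mice examined at each time point. Give any unexpected death a routine necropsy.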